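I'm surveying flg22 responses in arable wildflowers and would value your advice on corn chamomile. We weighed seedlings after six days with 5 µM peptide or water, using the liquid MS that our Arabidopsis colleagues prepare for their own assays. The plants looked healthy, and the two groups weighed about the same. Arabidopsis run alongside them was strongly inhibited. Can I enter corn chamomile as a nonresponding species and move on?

Please mark it as unresolved for now, and ask your colleagues for their recipe. It probably includes 1% sucrose. That much sugar can make responsive poppy seem unaffected by flg22 while Arabidopsis still responds, so your control vouches for the peptide without showing that the liquid suits a wildflower. I don't know whether corn chamomile shares the problem, but you can find out quickly.

Prepare MS with no sucrose and with 1%, at equal strength. Divide seedlings in each between water and 5 µM flg22, allowing eight or more per combination, and handle all wells alike, including any liquid changes. Weigh on day six. Express inhibition as 100 × (1 − mean treated weight / mean mock weight), always using mocks from the same liquid, and do a second independent run.

Keep whichever recipe supports healthy mocks and consistent inhibition. Should neither reveal an effect, test leaf discs for a reactive oxygen burst with luminol before entering a negative. Build the same sucrose check into your work on each new species.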